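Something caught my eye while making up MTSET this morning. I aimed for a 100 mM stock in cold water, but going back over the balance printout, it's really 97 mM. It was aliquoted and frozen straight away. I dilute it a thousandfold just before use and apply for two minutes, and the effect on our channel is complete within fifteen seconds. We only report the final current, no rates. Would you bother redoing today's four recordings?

No, I'd keep all four recordings. You applied 97 µM instead of 100 µM, so a reaction that normally finishes in fifteen seconds would take about half a second longer. Your two-minute application is roughly eight times what it needs, and the final current will be the same.

Record the actual concentration, relabel the aliquots as 97 mM, and carry on using them.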